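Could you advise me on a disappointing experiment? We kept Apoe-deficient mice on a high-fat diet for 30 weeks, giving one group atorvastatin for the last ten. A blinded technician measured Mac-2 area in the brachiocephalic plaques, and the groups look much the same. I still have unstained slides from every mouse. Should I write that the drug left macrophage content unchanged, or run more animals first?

Use your spare slides before doing either. Mac-2 recognises galectin-3, which most macrophages may lack in plaques this old. Statins can raise the share expressing it, so your treated mice could have fewer macrophages with a larger proportion visible. Neither blinding nor extra animals would remove that bias.

1. Stain for CD68 and make it your measure of macrophage content. This is the step that decides your conclusion.
2. Include galectin-3 and DAPI, and score entire plaques in three to five sections from each mouse.
3. Divide double-positive cells by all CD68-positive cells. Present this fraction per mouse as a separate outcome.
4. Look for CD68 overlap with smooth muscle actin, because smooth muscle cells can acquire CD68. Only lineage tracing would settle their origin.

If CD68 falls while the fraction rises, Mac-2 concealed a reduction. If both hold steady, your original reading gains support. Should the slides prove unusable, label your result "Mac-2-positive area" and say that total macrophage content remains undetermined.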